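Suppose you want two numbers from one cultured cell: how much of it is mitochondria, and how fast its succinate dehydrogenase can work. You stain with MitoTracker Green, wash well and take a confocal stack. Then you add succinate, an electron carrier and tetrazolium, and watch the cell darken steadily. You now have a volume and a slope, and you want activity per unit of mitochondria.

Before you divide, consider what the stain did. Even an ordinary loading, 200 nM for 15 minutes, can slow this enzyme. Washing does not rescue it, and neither does bypassing the respiratory chain with a carrier. Binding to mitochondrial thiols might explain this, although that is unproven. Your tidy slope is probably an underestimate, and finding the native rate means going back to unlabelled sister cultures.

To get both numbers from one cell, have it express GFP targeted to the mitochondrial matrix, which does not measurably disturb the activity. Image it and calculate the mitochondrial share of its volume. Run the reaction, take the optical density slope at 570 nm and remove the succinate-free background. Divide by path length and the extinction coefficient, 26,478 M⁻¹ cm⁻¹, and finally by that share.

Stay with one label, because GFP reports more volume than MitoTracker Red. Remember, too, that our knowledge here is narrow and comes from airway smooth muscle. Whatever your cell type, label or dose, test 20–30 labelled cells against an equal number left unlabelled.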